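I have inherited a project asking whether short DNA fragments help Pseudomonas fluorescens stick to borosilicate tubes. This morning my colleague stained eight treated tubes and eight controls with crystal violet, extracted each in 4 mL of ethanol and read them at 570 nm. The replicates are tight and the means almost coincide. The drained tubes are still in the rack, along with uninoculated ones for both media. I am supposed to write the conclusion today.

I should extract those same tubes with 10% acetic acid before writing anything. The readings tell me only what ethanol released. If the fragments produce a layer that grips dye harder, extra staining could still be sitting on the glass, and tight replicates would give me no warning.

I'll look at the rack against a white card, then give every tube 4 mL of the acid, however clean it appears. After an hour of gentle shaking with the ring wetted, I'll read at 570 nm against acid. Any lingering purple means another round for all tubes.

I can't simply add absorbances from different solvents, so I need standards in each. I'll subtract the matching uninoculated blank, multiply by dilution factor and volume, and divide by the slope to get mass. Ethanol mass over total mass gives recovery. If recovery is nearly complete or equal between groups, this morning's comparison holds. Either way, I'll report both fractions and a confidence interval for the difference in totals, remembering that DNA also stains and more dye need not mean more cells.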